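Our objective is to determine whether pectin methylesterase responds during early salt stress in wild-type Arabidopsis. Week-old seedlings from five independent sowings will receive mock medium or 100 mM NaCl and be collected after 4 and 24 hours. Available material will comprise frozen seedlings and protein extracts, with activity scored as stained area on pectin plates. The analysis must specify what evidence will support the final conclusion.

The conclusion will rest on three contrasts, because salt-treated seedlings show stronger soluble-pectin de-esterification signals without a detectable change in extractable activity.

Treated and mock extracts will first be compared within sowing and time point. Similar areas are expected and will not count as evidence that salt does nothing.

Next, each mock extract will be compared with itself on plates receiving water or 100 mM NaCl, using 5 µg protein, matched buffer volumes and boiled controls throughout. Added salt strongly increases measured activity, and this contrast will document that sensitivity in our hands.

Finally, pectin released by boiling alcohol-insoluble residue in water will be compared between treatments at 5 µg sugar per dot. The main probe will be 2F4 with calcium, corroborated by JIM5. Controls will be de-esterified using Na₂CO₃ at pH 11. Signals will not be read as whole-wall methylesterification.

Stimulation of existing enzyme will be discussed as a possibility, alongside altered pectin extractability and enzyme diffusion. Consistently stronger dots will be reported as a salt response even if extracts match.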